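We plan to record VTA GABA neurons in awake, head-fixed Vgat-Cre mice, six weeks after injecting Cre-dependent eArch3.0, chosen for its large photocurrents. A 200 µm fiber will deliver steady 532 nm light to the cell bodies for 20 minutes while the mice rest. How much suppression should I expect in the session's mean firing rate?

You are forecasting a prolonged effect from a tool's immediate strength. Under constant pressure, a biological response often slips back toward baseline. In zebrafish larvae kept in a kinase inhibitor, the target's phosphorylation can return despite fresh drug daily, possibly through feedback.

Your steady light corresponds to the replenished drug, and firing to the phosphorylation. Be prepared for a sharp initial drop followed by recovery, leaving a mean so modest that you might wrongly blame poor expression.

In these particular cells, eArch3.0 can start losing its hold within a minute, and nobody knows why. I would use eNpHR3.0, which can keep firing reduced, though not necessarily abolished, for 30 minutes at about 10 mW. Not every lab finds this, so pilot the whole 20 minutes. Calculate 100 × light-on firing / light-off firing, both at rest, every few seconds for the first minute and every minute afterwards. Report a single mean only if those values stay low without drifting toward 100%.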